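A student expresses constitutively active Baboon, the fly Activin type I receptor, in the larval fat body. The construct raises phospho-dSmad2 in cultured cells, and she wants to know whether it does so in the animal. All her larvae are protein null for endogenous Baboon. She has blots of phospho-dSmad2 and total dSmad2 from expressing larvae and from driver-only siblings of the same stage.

**1. When can an activated receptor raise a signal in culture but lower it in tissue?**

This can happen when a related endogenous receptor already produces that signal in the tissue. The excess receptor may occupy a partner that both need, removing more signal than it adds.

**2. Could that affect these blots?**

No. Baboon is the fly type I receptor that phosphorylates dSmad2, and these larvae have none of their own. There is no endogenous receptor output to lose from this readout, so she has no reason to supply extra Punt, the shared type II receptor. Phospho-Mad would be a different matter, because the BMP receptors are still present.

**3. How should she analyze the data?**

She should make the ordinary comparison. Using unsaturated exposures, she subtracts background from each band, divides phospho-dSmad2 by total dSmad2, and compares the two genotypes across independent collections. A reproducibly higher ratio in the expressing larvae means that the construct is active in the fat body.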